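Whatever enters an assay alongside the target can weaken its signal, while clean standards remain unaffected.

DNA extracted from cat faeces, for instance, can carry inhibitors that delay PCR and conceal intestinal parasites. Washing the faeces with chloroform and methanol beforehand reduces the problem, but extracts still need testing with added control DNA.

Likewise, blood extracts assayed enzymatically for oxidised glutathione read low after a dichloromethane wash, probably because dissolved solvent slows the enzyme. Analysts switch to octanol, which barely enters water, and put their standards through the same steps.

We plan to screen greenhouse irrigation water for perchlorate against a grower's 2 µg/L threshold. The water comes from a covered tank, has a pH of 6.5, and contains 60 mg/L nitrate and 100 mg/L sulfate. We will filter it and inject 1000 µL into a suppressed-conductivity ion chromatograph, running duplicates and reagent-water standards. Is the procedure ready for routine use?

This plan loads a lot of crude sample, so any interference will reach the unknowns and spare the calibration. Nitrate and sulfate are the counterparts of the faecal inhibitors and solvent. No enzyme is involved: major anions make a broad peak, and perchlorate becomes distorted on its tail. Unsuitable water might therefore pass.

In drinking water, perchlorate near 1 µg/L can read 30–50% low, with greater losses at larger volumes and lower levels. Findings vary between laboratories, and irrigation water needs its own check.

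1. Spike comparable perchlorate-free water at 2 and 5 µg/L.
2. Inject 500, 700 and 1000 µL, seeking 85–115% of the clean-standard response with adequate sensitivity.
3. If none qualifies, try barium/silver/hydrogen cartridges, carrying blanks and low spikes through them. They remove sulfate, chloride and carbonate, so nitrate may still interfere.
4. Confirm results just under the threshold by matrix-matched calibration or mass spectrometry, however closely duplicates agree.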